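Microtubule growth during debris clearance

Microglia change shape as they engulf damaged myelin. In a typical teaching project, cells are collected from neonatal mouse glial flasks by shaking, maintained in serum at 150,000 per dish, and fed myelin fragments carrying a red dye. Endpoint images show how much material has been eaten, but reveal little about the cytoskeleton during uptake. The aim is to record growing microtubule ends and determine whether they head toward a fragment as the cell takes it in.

The decisive choices are the delivery vehicle and the waiting time. Microglia are widely described as resistant to AAV, which encourages the use of mRNA, or of specialized capsids with five to seven days of incubation. This particular preparation, however, is permissive to commercially standard AAV-DJ and expresses its cargo in a day or two.

1. Obtain single-stranded AAV-DJ, also sold as AAV2/DJ, in which CBh drives a plus-tip-binding peptide linked to eGFP. There is no need to trim the cassette for self-complementary packaging.
2. Settle the cells on collagen IV-coated glass in DMEM supplemented with 10% FBS and 10 ng/mL CSF-1. Schedule all work within the next four days.
3. Calculate the inoculum as cell number × MOI ÷ titer, using an MOI of 5 × 10^4 vector genomes per cell. For 150,000 cells and 10^12 genomes/mL, add 7.5 µL.
4. Qualify each new lot in spare dishes, including doses threefold higher and lower. Count fluorescent cells and adopt the smallest dose whose comets can be followed in five-minute recordings.
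5. Two days after transduction, add myelin and film. Subdued, homogeneous fluorescence is the desired result and is no reason to increase the dose.
6. In parallel, assay Nos2, Ptgs2 and Il1b by qPCR in untreated, virus-only and LPS-treated cells. Virus alone should produce no detectable induction, although this panel can miss subtler changes such as interferon signaling.
7. Confirm that labeled cells remain responsive. With 5 µg/mL LPS, growth should turn more outward in about an hour, and track numbers should peak at roughly four hours.

The procedure rests on a single laboratory's work, and outcomes elsewhere are mixed, so complete these checks before collecting myelin data. Neither capsid nor dose is proven optimal. Do not presume success in slices, living animals, or adult, human or serum-free cultures. In those settings, or after a failed pilot, consider mRNA or a specialized capsid.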